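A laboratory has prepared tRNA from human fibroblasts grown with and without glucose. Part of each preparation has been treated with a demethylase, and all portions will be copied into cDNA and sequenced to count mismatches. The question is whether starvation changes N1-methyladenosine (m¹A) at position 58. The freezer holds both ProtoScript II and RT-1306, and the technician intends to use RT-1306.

A hasty decision to replace RT-1306 would discard the enzyme suited to this target. Enzyme choice goes astray when a ranking is carried from one modification to another. At N3-methylcytidine, for example, success with m¹A is no reason to prefer RT-1306, and ProtoScript II reads through with strong misincorporation. Here, however, the target is m¹A itself, which RT-1306 was evolved to read. Proceed with RT-1306 under its established conditions. Divide non-A calls by coverage at position 58, confirm that demethylation lowers this fraction, and compare the fed and starved cultures.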